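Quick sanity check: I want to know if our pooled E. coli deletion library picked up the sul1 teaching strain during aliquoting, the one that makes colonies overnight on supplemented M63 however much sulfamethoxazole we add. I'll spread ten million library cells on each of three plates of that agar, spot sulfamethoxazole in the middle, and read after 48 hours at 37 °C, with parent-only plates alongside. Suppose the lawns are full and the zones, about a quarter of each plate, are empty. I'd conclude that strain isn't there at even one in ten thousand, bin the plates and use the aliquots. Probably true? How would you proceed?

At one contaminant in ten thousand, each plate would receive about a thousand resistant cells. A quarter would land within the zone, giving about 250 colonies per plate and 750 overall. Even at a tenth of that plating efficiency, finding none by chance would be essentially impossible. The question is therefore whether those cells could be present yet fail to appear.

A resistant strain might be unable to grow on minimal agar, grow too slowly, or succumb to the high concentration near the spot. The stated behavior rules these out, since this strain forms colonies overnight on the same medium at any dose tried, and 48 hours leaves a generous margin.

The surrounding library could also matter. Sulfonamides act only after existing folate is diluted, so sensitive cells divide a few times before stopping. Ten million cells spread over a plate should consume little of its nutrients in those divisions, and an overnight grower would be established before the outer lawn could drain a zone that large. Resistance from sul1 comes from a drug-insensitive enzyme inside each cell, so isolated cells need no help from resistant neighbors. An ordinary deletion library is also unlikely to kill another laboratory E. coli.

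Dense inocula or supplements can antagonize sulfonamides, but that would produce growth inside the zones, which the supposed result excludes. Likewise, resistant deletion mutants would add colonies rather than conceal them. Full lawns show that viable cells were plated, and the parent plates confirm the expected drug response.

The conclusion is very probably true for the material sampled. Three empty zones put the approximate 95% upper limit at three in 7.5 million, assuming normal plating efficiency, far below the stated threshold. Record the result, discard the plates in the usual biological waste and use the aliquots.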